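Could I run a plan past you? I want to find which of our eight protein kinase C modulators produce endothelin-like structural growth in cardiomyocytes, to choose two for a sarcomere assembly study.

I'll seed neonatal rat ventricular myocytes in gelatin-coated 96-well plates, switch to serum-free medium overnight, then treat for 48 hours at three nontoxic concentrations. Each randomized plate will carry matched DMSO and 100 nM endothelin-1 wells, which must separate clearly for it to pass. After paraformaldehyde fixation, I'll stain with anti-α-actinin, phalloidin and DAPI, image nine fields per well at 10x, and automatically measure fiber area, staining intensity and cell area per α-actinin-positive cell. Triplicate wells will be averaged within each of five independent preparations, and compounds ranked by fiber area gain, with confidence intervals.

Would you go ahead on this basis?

Choosing two compounds for follow-up requires a dependable measure of structural growth, so the first question is whether 10x imaging provides one. Sarcomeres repeat at roughly two micrometres, and this magnification will not reliably resolve their organization. However, cell area and the area occupied by stained fiber bundles are much coarser features. They suit a screen whose winners will be examined for sarcomere assembly afterwards.

Fibroblasts are another concern, because they contaminate neonatal preparations, stain with phalloidin and respond to protein kinase C modulation. Restricting measurements to α-actinin-positive cells largely removes their contribution, while serum-free medium limits their expansion. Some indirect signalling from fibroblasts may remain, but the aim is to identify a growth phenotype, which does not require proving direct action on myocytes.

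Prolonged exposure to some activators also downregulates protein kinase C, so the response at 48 hours may not reflect sustained activation. This would complicate a claim about mechanism, but it does not undermine a ranking of the growth actually produced. Three nontoxic concentrations give some protection against missing a bell-shaped response, and make selective loss of small cells an unlikely explanation for apparent enlargement.

Fiber area could rise partly because cells spread, without building much additional contractile material. Cell area and staining intensity are already recorded, so thin spreading should be reasonably distinguishable from the pattern in the endothelin-1 wells. Poor attachment to gelatin, an unresponsive preparation or failed segmentation could each flatten the signal, but these would also erode the required separation between endothelin-1 and DMSO, causing the plate to fail. Matched vehicle wells account for solvent effects, and averaging within preparations bases the intervals on the right unit.

None of these risks appears large enough to misdirect the selection, so the experiment should go ahead as planned. Confidence is fairly high that it will identify compounds producing endothelin-like structural growth, if the panel contains any, and provide a sound basis for choosing two.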